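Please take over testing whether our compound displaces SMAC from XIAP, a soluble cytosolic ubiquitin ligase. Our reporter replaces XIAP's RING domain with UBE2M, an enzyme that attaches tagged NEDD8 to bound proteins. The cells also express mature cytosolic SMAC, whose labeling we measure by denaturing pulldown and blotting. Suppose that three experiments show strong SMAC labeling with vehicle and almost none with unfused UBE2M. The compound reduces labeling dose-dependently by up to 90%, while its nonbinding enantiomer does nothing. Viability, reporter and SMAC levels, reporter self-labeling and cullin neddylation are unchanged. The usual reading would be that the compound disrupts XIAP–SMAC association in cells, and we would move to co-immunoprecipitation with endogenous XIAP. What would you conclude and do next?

Loss of SMAC labeling could reflect displacement, a failure of the labeling chemistry or a loss of one of the proteins. Inhibition of the NEDD8-activating enzyme or UBE2M would lower the signal, but should also reduce reporter self-labeling or cullin neddylation, and neither changes. Compounds that bind IAP proteins are known to trigger degradation or cell death in some settings. Here the reporter lacks its RING domain, and reporter levels, SMAC levels and viability are all steady, so those explanations fail.

The starting signal might instead come from random encounters between abundant proteins. Unfused UBE2M gives almost none, however, which ties labeling to the XIAP portion. Denaturing pulldown makes it unlikely that SMAC is merely riding on another labeled protein. Reduced mitochondrial release cannot readily explain the effect, because mature SMAC is supplied directly in the cytosol. Nonspecific chemical effects also fit poorly, since the response is dose-dependent and the nonbinding enantiomer is inactive.

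Removing the RING could make the reporter an imperfect model, particularly because that domain contributes to dimerization. However, SMAC is known to bind the BIR2 and BIR3 domains, which are retained, and both partners are in their appropriate compartment. It also remains conceivable that the compound reorients bound SMAC away from UBE2M without releasing it. Nothing observed favors that explanation, and a stereospecific fall of up to 90% with intact self-labeling is more simply explained by lost binding. The proposed co-immunoprecipitation already addresses both residual possibilities, because it uses native XIAP and does not depend on NEDD8 transfer.

The evidence from three experiments therefore supports, with good confidence, the conclusion that the compound disrupts XIAP–SMAC association in cells, as measured with this reporter. No further reporter controls are warranted. The next step is the planned co-immunoprecipitation of SMAC with endogenous XIAP, carrying over the existing vehicle, compound and enantiomer treatments in cells expressing mature cytosolic SMAC. The expected outcome is less SMAC recovered per unit of XIAP with the active compound alone.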